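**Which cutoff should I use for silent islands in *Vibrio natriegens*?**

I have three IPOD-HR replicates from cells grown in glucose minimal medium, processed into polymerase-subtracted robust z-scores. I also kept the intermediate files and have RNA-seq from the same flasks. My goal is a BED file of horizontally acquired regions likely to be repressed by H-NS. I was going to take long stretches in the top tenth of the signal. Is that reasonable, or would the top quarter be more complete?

**Accepted answer**

Direction matters much more than cutoff. Both of your options ignore negative domains, which are the strongest H-NS candidates in a *Vibrio*. IPOD reports what collects at the interphase, and some protein-coated DNA is recovered poorly there. In *V. cholerae*, broad negative regions are AT-rich, often horizontally acquired and overlap H-NS binding extensively. The positive ones exceed background GC and are enriched for metabolic functions. Since those are also silent, your RNA-seq would not warn you that you had picked the wrong class.

Here is a workflow with conventional initial settings.

1. Generate 256 bp and 512 bp smoothed versions of your scores.
2. Let T be the 90th percentile of the 256 bp version (use the 75th for relaxed calls). Open an interval where the 512 bp version's median beats T over at least 1,024 bp. Widen it until the median no longer beats T or the signal crosses zero.
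3. Repeat on z × −1, deriving a new T. You now have two BED files, and you should keep both.
4. Open your intermediate IPOD-versus-input track. **A negative interval must already be depleted before polymerase subtraction.** Otherwise you may be calling overcorrected, highly expressed genes.
5. Demand low expression, consistency across replicates and enough uniquely mapping input reads. Mask poorly mapped repeats.
6. Permute each file's intervals, preserving lengths, to compare AT content, mobile elements and any known H-NS sites with the remaining genome. Do this before selecting anything by base composition.

Then view a known silenced island in a browser, because the sign needs checking in every species and protocol. Even in *V. cholerae*, the H-NS link depends mostly on ChIP-seq from a different strain, and the mechanism is unsettled.

To move beyond candidates, get binding data or an *hns* knockout. In a knockout, score each wild-type interval separately for gains in RNA and polymerase, as only a subset may switch on. An IPOD score that goes up is what losing a depleting protein should produce.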